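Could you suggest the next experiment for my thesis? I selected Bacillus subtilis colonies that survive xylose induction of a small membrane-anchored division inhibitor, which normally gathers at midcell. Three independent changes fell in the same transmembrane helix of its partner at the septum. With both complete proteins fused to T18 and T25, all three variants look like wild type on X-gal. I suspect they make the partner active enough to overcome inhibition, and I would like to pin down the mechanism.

A full-length two-hybrid signal can stay visibly unchanged even when a substitution has abolished inhibitor recruitment in Bacillus. Your plates therefore leave lost recruitment open, and clustering in one helix makes it the first thing to test.

Start with microscopy. Replace the native gene with each allele, so no wild-type partner remains. Express fluorescent inhibitor with a separate division marker, and divide inhibitor-positive rings by all marked rings. Diffuse inhibitor beside intact rings indicates failed recruitment, provided a blot shows intact fusion at similar levels.

Next, use truncations and domain swaps to find a stable piece that reaches midcell alone, even if it no longer blocks division. If you find one, test it against every partner variant by two-hybrid, with complete inhibitor alongside. Confirm differences by replicated co-immunoprecipitation from Bacillus, normalized to wild type.

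Finally, measure length without inhibitor. Empty rings, weaker segment binding and normal length support impaired recruitment. Occupied rings or short cells would give you reason to pursue activation or tolerance.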